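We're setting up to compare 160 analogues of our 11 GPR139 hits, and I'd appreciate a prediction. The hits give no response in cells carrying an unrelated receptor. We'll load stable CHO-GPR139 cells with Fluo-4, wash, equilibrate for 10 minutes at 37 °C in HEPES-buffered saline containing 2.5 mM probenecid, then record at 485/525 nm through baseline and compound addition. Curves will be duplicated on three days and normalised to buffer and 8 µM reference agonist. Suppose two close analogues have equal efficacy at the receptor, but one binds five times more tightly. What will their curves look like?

Fluo-4 assays rely on a receptor that mobilises calcium and on compounds that neither fluoresce nor release calcium independently. GPR139 couples to Gq, and the hits are silent in cells carrying another receptor, which argues strongly against a readout artefact. A close analogue could acquire such activity, but it would have to do so near its EC50 to disturb the ranking, which is unlikely.

Reading affinity from a brief calcium peak also assumes reasonably fast binding. If the tighter analogue owed its advantage to very slow dissociation, the peak would precede equilibrium and the potency gap would narrow. That mainly affects very high-affinity ligands, and nothing suggests it for these early analogues. Receptor reserve in the stable line may put both EC50 values below the dissociation constants, but equal efficacy makes that factor the same for both, preserving their ratio.

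The curves should therefore be roughly parallel sigmoids with the same plateau, with the tighter binder shifted left about fivefold, or 0.7 log units. The shared plateau will be near 100% if both are full agonists and the 8 µM reference gives a maximal response.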